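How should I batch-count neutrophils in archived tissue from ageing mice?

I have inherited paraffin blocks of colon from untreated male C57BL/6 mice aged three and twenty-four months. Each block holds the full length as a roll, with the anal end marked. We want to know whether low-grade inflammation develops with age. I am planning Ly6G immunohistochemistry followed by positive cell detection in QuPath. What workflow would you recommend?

Best answer: Counting every brown cell could make a healthy colon look inflamed. Absorptive epithelial cells in the distal mouse colon normally produce Ly6G, with little or none at the proximal end. True neutrophils are scarce in quiet tissue, so an apparent age effect could be mostly epithelial. Clean isotype or no-primary slides won't reveal this, and a stricter cutoff won't fix it, because the antigen is really there. Nor can you subtract the young animals' signal, since the colonocyte population need not stay constant.

The essential change is to use an independent neutrophil marker together with an epithelial one. I would switch to fluorescence with neutrophil elastase, E-cadherin and DAPI. Myeloperoxidase is usable if you accept that it picks up some monocytes. S100A8 or lipocalin-2 alone is unsafe because epithelium can express them when inflamed.

Begin with a pilot on healthy proximal, healthy distal and known inflamed colon, adding your Ly6G antibody. The expression evidence is limited and comes mainly from RNA data and frozen sections of female BALB/c mice, so your strain, clone and paraffin processing need checking.

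Next, choose a region at a set distance from the anus in every roll. Have QuPath label epithelial cells first, then count elastase-positive cells lacking E-cadherin. Inspect a sample for ring-shaped or lobed nuclei. Score intraepithelial neutrophils and any crypt abscesses manually, where neighbouring signals merge. If Ly6G is all you can get, run automated detection only in lamina propria and submucosa.

For each animal, report total neutrophils divided by millimetres of muscularis mucosae examined, since swelling changes area.

Finally, check the output, as this workflow has not been formally validated. Young healthy distal colon should have hardly any neutrophils. Ribbons of detections following the surface or crypts point to misclassified colonocytes, and any figure showing that Ly6G pattern should identify it as epithelial.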